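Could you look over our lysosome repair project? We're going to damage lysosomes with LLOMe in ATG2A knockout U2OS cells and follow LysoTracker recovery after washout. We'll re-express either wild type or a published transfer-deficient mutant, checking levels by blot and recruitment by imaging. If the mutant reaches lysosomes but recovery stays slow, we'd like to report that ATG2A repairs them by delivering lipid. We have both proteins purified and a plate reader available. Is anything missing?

Yes, you need to measure tethering. Going by bench experience, expect your mutant to be defective at holding membranes together in vitro as well. Recruitment to lysosomes doesn't test that, and a mutant lacking both activities can't tell you which one repair needs.

1. Mix NBD/rhodamine donor liposomes and acceptor liposomes, each at 25 µg/mL, with mutant, wild type or buffer. Use a few protein concentrations around 250 nM, and add liposome-free wells to detect aggregation.
2. For 90 minutes, record tethering as absorbance at 405 nm and transfer as NBD fluorescence in the same wells.
3. If both are low, check the preparation, then try both proteins with 100 nM His-tagged LC3B, using acceptors containing 5% DGS-NTA. It boosts wild type, though it may not restore the mutant.

If transfer is normal, drop the "transfer-deficient" label for these conditions. If only transfer is lost, slow recovery supports lipid delivery. If tethering stays low, write that the repair defect is consistent with lost transfer, but impaired tethering cannot be ruled out.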